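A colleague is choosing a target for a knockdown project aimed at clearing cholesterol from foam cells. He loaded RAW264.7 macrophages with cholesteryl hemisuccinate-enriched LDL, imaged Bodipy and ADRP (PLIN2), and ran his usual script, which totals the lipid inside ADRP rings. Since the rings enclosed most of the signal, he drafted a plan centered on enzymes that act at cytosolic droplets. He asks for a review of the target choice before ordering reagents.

The choice depends on where the lipid is, and the script has not established that. Under this loading condition, ADRP can form excellent rings around deposits that appear to be mainly endolysosomal. He could spend the project manipulating enzymes that cannot reach most of the lipid. The essential addition is a test for a lysosomal membrane on those same ringed structures.

1. He should repeat the 24 to 48 hour loading with acetylated LDL as a droplet control and native LDL as a baseline. Serum must stay in, or native LDL will itself load the cells heavily. He should track viability because the hemiester is toxic.
2. He should stain Bodipy, LAMP-2 and ADRP in the same cells.
3. He should draw intensity profiles through deposits in single confocal slices, setting the LAMP-2 ring threshold so that control droplets score negative. Peaks flanking the Bodipy core mark an endolysosome, however good its ADRP ring looks.
4. He should count as droplets only ADRP-positive deposits without a LAMP-2 ring. For every cell, each class's summed volume is divided by total Bodipy volume, with double-positive and unresolved deposits shown separately.
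5. He should confirm the assignment independently. Electron microscopy distinguishes an endolysosomal bilayer from a droplet monolayer. By mass spectrometry, trapped cholesteryl esters stay rich in linoleate like his input LDL, whereas re-esterified stores favor oleate. A 96-hour chase without particles should substantially deplete droplets and leave trapped lipid behind.

The basis for this concern is one cell line and one hemiester at high doses, with the two markers stained separately. Other groups' findings are mixed, so his own checks must decide.

If endolysosomes dominate, the project should turn toward lysosomal processing or export. If droplets dominate, his plan stands. Meanwhile, the draft should say "ADRP-decorated neutral lipid structures" and the order should wait.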